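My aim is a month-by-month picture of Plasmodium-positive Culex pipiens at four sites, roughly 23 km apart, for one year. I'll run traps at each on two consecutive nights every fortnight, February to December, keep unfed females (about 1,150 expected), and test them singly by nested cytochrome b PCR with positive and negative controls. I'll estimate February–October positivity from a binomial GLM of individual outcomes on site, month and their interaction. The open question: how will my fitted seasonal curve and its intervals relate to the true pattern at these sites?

With site, month and their interaction, the model fits a separate proportion to each of 36 site-months. Each estimate is simply the observed fraction positive, with no smoothing. Even if nearly all 1,150 females fall within February–October, that averages only about 30 per site-month, with more at peak abundance and fewer early in the year.

Could correlation between successive samples manufacture a seasonal trend? Each mosquito is removed and tested once. Persistent site differences, and spells of high transmission that carry from one month into the next, are absorbed by the site-month terms. They are part of the pattern I want to describe at these sites in this year.

What remains is extra similarity among mosquitoes from the same visit. To matter, it would have to be strong, with positives arriving in clumps, yet these are free-flying females that mostly acquired their parasites in separate blood meals. With roughly 15 per visit and an illustrative within-visit correlation of 0.01, variance would rise by about 14% and interval width by about 7%. That would not shift the estimates systematically or create a pronounced seasonal peak, so the binomial model is reasonable.

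Precision will mainly follow the catch. Three positives among 30 gives 10%, with a 95% interval of roughly 3–26%. The same proportion among 120 females across the four sites gives roughly 6–17%. For site-months with no positives, I'll use exact or profile-likelihood limits, since Wald intervals fail at zero.

**The fitted curve should track the true monthly PCR positivity of trappable unfed females at these sites that year, with intervals giving approximately their stated coverage.** A substantial seasonal rise or fall should be visible, while individual site curves will be jagged and least certain in months with small catches.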